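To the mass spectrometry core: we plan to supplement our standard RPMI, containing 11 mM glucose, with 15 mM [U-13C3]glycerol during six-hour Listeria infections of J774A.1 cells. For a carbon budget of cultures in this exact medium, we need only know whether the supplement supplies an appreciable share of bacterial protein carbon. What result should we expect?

Your label must pass through host cells that already have their customary food, and such cells may take in very little of an alternative. In this line, as little as 2.5 mM glucose can abolish labelling from glycerol in host and bacteria alike, probably by restricting entry. Anyone asking whether intracellular Listeria can use glycerol would get a false negative, and would need about six hours in glucose-free medium with 20 mM tracer.

Your question, though, is how much the supplement contributes in this very medium. Glycerol that never reaches the bacteria contributes nothing, so any block on delivery belongs in your answer. Removing glucose would give you the budget of a different culture.

Send the samples as planned. Expect little or no 13C above natural abundance, and if so, enter the supplement's contribution as negligible.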